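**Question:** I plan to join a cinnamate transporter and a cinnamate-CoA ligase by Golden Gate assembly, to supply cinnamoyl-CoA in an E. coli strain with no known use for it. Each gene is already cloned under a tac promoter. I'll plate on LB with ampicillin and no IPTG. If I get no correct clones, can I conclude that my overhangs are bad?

**Best answer:** That inference assumes that uninduced genes do nothing. Repression is partial, and a small output can build up. Strongly secreting Pichia yeast can stain fully on a colony blot without inducer, probably in part because leaked protein accumulates.

Your leaked proteins might activate trace aromatic acids from yeast extract and strand the cell's CoA, eliminating perfectly assembled plasmids. This apparently happens with benzoate. For cinnamate it's only a suspicion, but enough that you couldn't blame the overhangs.

With benzoate, adding a thioester consumer, even a slow one, can rescue cloning. So repeat the assembly, with identical overhangs, in a backbone already expressing an enzyme that releases CoA from cinnamoyl-CoA. If trapping is responsible, this larger plasmid should come more readily. Check that its transporter and ligase both still work.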